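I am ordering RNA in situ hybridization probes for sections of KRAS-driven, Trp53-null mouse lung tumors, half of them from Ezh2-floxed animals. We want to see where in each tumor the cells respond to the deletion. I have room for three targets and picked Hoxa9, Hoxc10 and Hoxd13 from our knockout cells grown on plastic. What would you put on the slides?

Give Foxp2 priority, add another lung-lineage candidate from tumoroid or sorted-tumor data, and keep just one Hox probe. Hox induction on plastic does not carry over to these tumors. In 3D, null cells retain H3K27me3 at Hox promoters, while lineage genes that shed the mark respond, so your original panel would probably be blank in both genotypes. Identify deleted cells by staining adjacent sections for EZH2 and H3K27me3. Because the evidence is limited to one model, check the expected Hox silence against a pellet of your knockout monolayer cells.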